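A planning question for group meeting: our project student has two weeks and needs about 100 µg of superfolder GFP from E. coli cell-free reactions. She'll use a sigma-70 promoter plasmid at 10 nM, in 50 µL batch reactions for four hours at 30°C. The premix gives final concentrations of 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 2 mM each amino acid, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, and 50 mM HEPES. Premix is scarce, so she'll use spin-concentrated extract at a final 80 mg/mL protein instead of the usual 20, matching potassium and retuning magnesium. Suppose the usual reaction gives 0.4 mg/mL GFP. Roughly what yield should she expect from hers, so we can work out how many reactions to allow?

Scaling with extract would predict 1.6 mg/mL, but that requires the translation machinery to remain limiting. In dilute extract, adding more supplies useful ribosomes and polymerase. It also adds phosphatases, ATPases, nucleases and enzymes that consume amino acids, and in a closed reaction these eventually cancel the gain.

The usual 0.4 mg/mL is about 15 µM GFP, or 3.5 mM polymerised residues. At a typical four to five ATP equivalents per residue, this uses roughly 14 to 18 mM of the 80 mM creatine phosphate. A fourfold yield would need about 55 to 70 mM, leaving almost nothing for transcription and the background hydrolysis that normally takes a large share in crude extract. Amino acids would suffice on paper, but energy is much tighter.

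Could the reaction simply reach the same yield sooner? That is the favourable case, in which synthesis and waste both accelerate fourfold. However, background consumption should rise with extract, while synthesis probably will not keep pace. Template remains at 10 nM, messenger RNA faces more nuclease, and added creatine kinase is unchanged despite greater ATP demand. Faster phosphate accumulation can also sequester magnesium, which retuning the starting concentration only partly addresses. Crowding can help association, but at this level viscosity and aggregation are additional risks. Cytoplasm works at higher protein concentrations, but it is continuously fed and cleared of waste.

Batch systems typically perform best at around 10 to 30 mg/mL extract protein, so 80 is probably well past the optimum. A reasonable planning figure is 0.1 mg/mL, with a plausible range from almost nothing to about 0.4. Confidence is high that there will be no fourfold gain, moderate that yield will fall, and low in the exact figure.

That means about 5 µg per reaction and twenty reactions, against five with ordinary extract, before purification losses. Since premix is scarce, she should use the usual 20 mg/mL and allow seven or eight reactions.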